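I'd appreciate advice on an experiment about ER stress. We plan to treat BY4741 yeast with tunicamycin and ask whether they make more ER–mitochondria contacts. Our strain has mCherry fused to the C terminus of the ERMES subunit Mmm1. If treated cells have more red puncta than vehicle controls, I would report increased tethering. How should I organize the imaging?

You could end up reporting extra tethering for puncta that touch no mitochondrion. In W303, about one cell in four with C-terminally tagged Mmm1 has puncta away from mitochondria and without detectable partners. Whether that extends to BY4741 or tunicamycin is an open question.

Add a green matrix marker that shows small mitochondria clearly. Acquire whole-cell stacks, stepping 0.2–0.3 µm, of roughly 100 live cells per treatment. Examine separate planes, treating puncta beside mitochondria as associated. Retain Mmm1 if strays are essentially absent. Otherwise, move to Mdm12 or Mdm34, C-terminally tagged at the endogenous locus.

"Can I trust the replacement under stress, and what if it wanders too?"

Mdm12 stays on mitochondria in log-phase, wild-type W303, but that cannot certify either replacement in your cells, so repeat the check. If strays persist, first try counting only mitochondrial puncta, ideally confirmed with another tagged subunit. Since dim contacts could be lost, give the proportions of puncta rejected and cells affected. Begin by imaging your current strain with the marker, with and without drug.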